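An established laboratory strain has usually lost or gained things that have nothing to do with why we use it, and we tend to read their consequences as our own results.

Cell biologists knock down the chromatin enzyme NSD1 to learn what it does. But the liver cancer line HepG2 has almost none of its RNA to begin with. When little changes, a peculiarity of the line can pass for evidence that the enzyme is redundant.

Wheat geneticists meet the reverse. They place markers by testing plants that lack a chromosome's end, yet the standard line 1AL6 keeps some of that material, possibly relocated. Markers from the end get assigned nearer the centromere. One stock lacks what we assume is present, and the other has what we assume is gone.

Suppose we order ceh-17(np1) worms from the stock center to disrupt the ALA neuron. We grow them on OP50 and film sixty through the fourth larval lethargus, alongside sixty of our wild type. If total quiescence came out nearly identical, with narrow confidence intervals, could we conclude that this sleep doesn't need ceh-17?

Again we'd be letting one inherited stock speak for a gene. Narrow intervals don't help, because every animal shares the same background. As with the wheat, something extra is present, and as with HepG2, the error is to call a gene unnecessary. This strain is known to carry fln-2(ot611), and either that or another variant covers up a real shortage of quiescence.

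We could say only that these two strains had similar totals. To go further, genotype fln-2 in mutants, controls and mating males. Backcross to verified wild type, retaining np1 without ot611, and film all three strains together. The outcrossed mutant has shorter sleep bouts and longer motion bouts. And ask of the original movies whether longer activity is followed by longer sleep, because that relationship is impaired even before outcrossing.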